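Can testing a subject change its answer to the next test? Seizure thresholds in flies are found by giving shocks of rising voltage. The early, weak shocks can apparently suppress later seizures despite minutes of rest, possibly by depleting synaptic vesicles, so susceptible flies look resistant. In general, a pause does not guarantee a fresh subject.

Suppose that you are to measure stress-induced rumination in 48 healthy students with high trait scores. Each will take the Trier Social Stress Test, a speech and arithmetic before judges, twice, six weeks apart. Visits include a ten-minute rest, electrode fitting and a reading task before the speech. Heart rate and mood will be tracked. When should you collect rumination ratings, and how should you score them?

Here too, one subject is challenged again after a pause. The cases share a pattern, though no common mechanism is known.

| Flies | Students |
|---|---|
| Early shocks | First stress test |
| Minutes of rest | Six-week gap |
| Fewer later seizures | Fewer rumination increases |
| Apparent resistance | Apparent resilience |

Reliable increases over an early baseline can slide from about two in five to almost none, even as heart rate rises and mood worsens. A third may finish reliably lower, but scores can drop before the speech, so this does not establish relief.

Collect ratings after matched rests before and after stress, and also immediately before the stressor. For each visit and both baselines, divide each change by SD × √(2 × (1 − r)), using baseline SD and scale reliability r, held constant across visits. Count values above 1.96 and below −1.96 separately before judging the induction.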